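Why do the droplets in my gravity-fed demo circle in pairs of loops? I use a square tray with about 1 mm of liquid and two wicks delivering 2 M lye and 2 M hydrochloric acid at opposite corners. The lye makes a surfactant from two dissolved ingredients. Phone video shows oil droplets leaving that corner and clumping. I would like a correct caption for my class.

Best answer: You need two more videos before writing that caption. Leave out one ingredient, then the other, keeping the liquid depth and both wick feeds the same. Solutions this concentrated can drive paired loops with no surfactant, possibly by sinking and spreading, so motion away from the lye does not prove a Marangoni effect.

Judge looping and clumping separately, and compare droplet speeds. If both videos still show loops but no clumps, write: "The feeds circulate the liquid, and the surfactant makes the droplets gather." Naming buoyancy would take a further test with matched densities.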